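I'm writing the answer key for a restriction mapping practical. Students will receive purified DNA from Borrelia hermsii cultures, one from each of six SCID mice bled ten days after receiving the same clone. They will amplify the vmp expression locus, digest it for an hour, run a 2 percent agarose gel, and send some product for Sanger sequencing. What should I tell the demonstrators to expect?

It would be easy to promise six identical results, since the samples share an ancestor and have faced no antibodies. Notice, though, that you are mapping a piece of DNA that rewrites itself, after many generations of growth. Such a site diversifies whether or not anything favours the new versions. Taking away the pressure just allows the old version to remain among them.

In your samples, gene conversion will have copied other vmp genes into the expression locus of some cells, and PCR can amplify these together with the founder's. Students would see superimposed maps. A key showing one pattern would have demonstrators marking good work down as contamination or incomplete digestion.

Tell them to expect mixtures in most of these cultures, because B. hermsii doesn't remain one serotype for ten days just because the mice lack antibodies. They should look for founder bands plus extras, fragment sizes totalling more than the amplicon, and overlapping sequence peaks, even where the best match is still the founder. Don't specify how many samples or how strong the extra bands will be. The evidence is slight, and no one knows why variants are so easily seen.

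Give every group inoculum DNA and an uncut lane, and have them confirm complete digestion before calling a mixture. If you want one clean map, obtain DNA from an earlier bleed with little outgrowth. Day 3 is a sensible guess, but it rests on immunocompetent mice, so type each preparation yourself before the class.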